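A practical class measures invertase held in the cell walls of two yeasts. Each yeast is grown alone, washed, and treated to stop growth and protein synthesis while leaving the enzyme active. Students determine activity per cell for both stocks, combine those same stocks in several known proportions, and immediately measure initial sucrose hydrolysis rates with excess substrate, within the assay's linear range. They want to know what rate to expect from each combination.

A hasty answer would wrongly reject per-cell arithmetic just because two species share a tube.

Question 1. When does multiplying activity per cell by abundance give a false expectation?

It fails when cultures produce enzyme as they grow and the accumulated activity flattens at high density. Output per cell measured at one density then cannot be transferred to another. Each species would need its own curve of activity against final density, read at its coculture count.

Question 2. Can that happen in these tubes?

It cannot, because growth and enzyme production stopped before the stocks were assayed and combined. Each stock carries a fixed average amount of invertase per cell, so pipetting twice as many cells delivers twice as much enzyme.

Question 3. How should the class calculate the expected rate?

They should use E = a₁n₁ + a₂n₂, where a is each stock's activity per cell and n is the number of its cells added. They can then compare the measured rate directly with E, allowing for counting, pipetting and assay errors.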